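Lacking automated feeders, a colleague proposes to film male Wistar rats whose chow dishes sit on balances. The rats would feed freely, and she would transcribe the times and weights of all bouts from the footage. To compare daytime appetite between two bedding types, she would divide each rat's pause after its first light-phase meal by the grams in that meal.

Her footage will support a better analysis. In freely fed male Wistars eating chow in the light phase, that ratio mispredicts pauses across meal sizes, and calculated gut fullness does better.

She should start fullness x at zero after a long pause and work through every bout:

x_end = max(0, √x_previous_end − 0.00055 × gap/2)² + grams eaten.

Here gap means seconds since eating stopped. For each bedding, she should fit pause = a + b × fullness at meal end, expecting plenty of scatter, and compare predicted pauses at a fullness both groups reach.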